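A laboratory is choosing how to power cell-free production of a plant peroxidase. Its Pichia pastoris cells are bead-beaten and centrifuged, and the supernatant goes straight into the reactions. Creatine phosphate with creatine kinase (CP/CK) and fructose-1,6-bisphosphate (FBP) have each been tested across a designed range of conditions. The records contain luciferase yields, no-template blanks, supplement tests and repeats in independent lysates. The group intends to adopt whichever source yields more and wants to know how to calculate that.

Start with what produces a reading. After subtracting the blank, yield is Y(s, p), a function of energy source s and lysate preparation p. The quantity of interest is

R(p) = Y(FBP, p) / Y(CP/CK, p).

If processing changed both yields by the same factor, that factor would cancel. Gel filtration or dialysis can break this assumption. CP/CK regenerates ATP by itself, but FBP depends on glycolysis, whose small molecules are probably depleted by desalting. R can therefore be below one in desalted Pichia lysate yet around two in crude lysate, although that size is uncertain. Anyone holding only desalted data should remake the lysate, since adding NAD and phosphate appears insufficient.

Here the supernatant goes straight into the reactions. Nothing has stripped out its small molecules, so the measured ratio is already R(crude). The ordinary comparison is valid, and no new preparation method is needed.

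1. Subtract the matching no-template blank from each reading. Compare reactions with the same reporter and lysate fraction, so that neither difference enters the ratio.

2. Use the supplement tests to retain only ingredients that raise yield. NAD deserves no automatic place, because it can inhibit synthesis in crude lysate.

3. Fit each source separately. Because fuel, magnesium, buffer and nucleotides can interact, include them and potassium as factors x in

   Y = b₀ + Σbᵢxᵢ + Σbᵢᵢxᵢ² + Σbᵢⱼxᵢxⱼ, with i < j in the last sum.

   A central composite design supports all these terms.

4. Inspect lack of fit and predicted R², then locate each source's best conditions within the tested range.

5. Confirm both recipes in the independent lysates, calculating R within each batch and examining its spread.

Choose FBP if R is consistently one or more, and CP/CK if it is consistently lower. The group can take either outcome at face value and proceed as planned.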